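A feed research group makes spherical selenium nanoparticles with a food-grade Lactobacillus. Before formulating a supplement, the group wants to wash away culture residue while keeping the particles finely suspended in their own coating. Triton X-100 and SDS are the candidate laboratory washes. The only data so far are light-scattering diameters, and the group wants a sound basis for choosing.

Begin with what produces a diameter reading. The instrument follows diffusion, so spheres stuck together register as a larger object. Sticking probably depends on which molecules remain in the lipid-rich cap more than on its total mass. Thus Triton can remove less than boiling SDS and still aggregate particles more. SDS itself gives anything from no significant change to growth with each stage of cap loss, even in a single strain, for reasons unknown. Neither mildness nor size reveals the cap's condition, so composition and aggregation each need their own measurement.

Any change needs a reference. Divide three independent batches into untreated material, a 2% Triton treatment (27°C, 20 minutes), and 10% SDS treatments boiled for 0, 10 and 30 minutes. Wash all twice in water and measure in triplicate.

Assays also respond to detached molecules, so pellet and resuspend the particles and test the supernatant apart.

Stripping leaves tightly held sugars behind, so run phenol-sulfuric acid directly on particles, at 490 nm. Selenium adds absorbance, so match each sample's background by adding chemically prepared selenium nanoparticles to the sugar standards.

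Protein binds Coomassie. Spot particles on filter paper, rinse in methanol, stain, destain, elute, and compare with albumin at 595 nm.

Lipid dissolves in 2:1 chloroform:methanol. Assay that extract by sulfo-phospho-vanillin at 540 nm with oleic acid standards, accepting that saturated fatty acids are missed.

Signals scale with the material recovered, so divide by milligrams of dry particles before computing removal as 1 − treated/untreated.

Finally, obtain diameter, polydispersity and zeta potential in water. Mixtures of clusters and single spheres can make that diameter unreliable, so survey several fields by electron microscopy.

The evidence for this ordering comes from one laboratory using sonication and octanol-water purification, and results elsewhere are mixed. Use these measurements to check whether it holds for your Lactobacillus particles before choosing.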